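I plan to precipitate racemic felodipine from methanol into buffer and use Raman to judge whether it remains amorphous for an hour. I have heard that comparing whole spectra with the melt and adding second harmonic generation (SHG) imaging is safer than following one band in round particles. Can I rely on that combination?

Different solid forms can coincide at one Raman band while differing elsewhere. One band therefore makes dried crystalline (S)-ibuprofen precipitate look amorphous, and roundness can conceal crystals too. Whole spectra expose both cases in ibuprofen and should help with felodipine. SHG, however, misses centrosymmetric crystals, including many racemates. For yours, I would start with rotation between crossed polarizers, using diffraction for doubtful particles. Examine early and late wet samples, including 2850–3100 cm⁻¹ in the spectra. Skip SHG, and require both a full melt match and no detectable order.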